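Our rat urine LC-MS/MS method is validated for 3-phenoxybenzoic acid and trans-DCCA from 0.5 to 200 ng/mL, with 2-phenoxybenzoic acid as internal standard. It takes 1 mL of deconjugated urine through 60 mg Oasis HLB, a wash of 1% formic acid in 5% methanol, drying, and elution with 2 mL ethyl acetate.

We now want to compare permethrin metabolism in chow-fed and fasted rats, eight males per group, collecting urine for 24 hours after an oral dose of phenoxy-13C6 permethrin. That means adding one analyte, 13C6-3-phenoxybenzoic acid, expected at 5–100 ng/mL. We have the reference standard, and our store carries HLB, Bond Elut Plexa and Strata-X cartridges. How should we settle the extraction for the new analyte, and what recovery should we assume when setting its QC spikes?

The new analyte is 3-phenoxybenzoic acid with six heavier carbons, so I first ask whether the label could change its extraction. Carbon-13 leaves acidity and hydrophobicity essentially untouched, without even the small retention shift that deuterium can cause. It will load, survive the wash and elute like the compound you have already validated. Screening Plexa and Strata-X would solve no problem, and switching would reopen validation for the other analytes.

Could the label be lost or confused with something else? Ester cleavage and oxidation to the acid leave the phenoxy ring intact. Assuming the usual negative ion transition, m/z 213 to 93 becomes 219 to 99. Natural isotope contributions six mass units up are negligible, whether from unlabelled 3-phenoxybenzoic acid or your internal standard. Range is no obstacle either, since 5 to 100 ng/mL sits comfortably inside 0.5 to 200, and the cartridge receives the same volume of urine.

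That leaves fasting, which can change urine concentration and composition. Your internal standard is a positional isomer and may not experience identical ion suppression, so a bias between groups is possible. Nothing here says it will occur, but it would fall directly on your comparison and is cheap to check.

As for recovery, the best estimate is the figure for unlabelled 3-phenoxybenzoic acid in your own validation. It should not alter the amount spiked, because matrix calibrators extracted alongside the QCs already account for losses.

Keep the HLB procedure unchanged and assume that validated recovery, which I am very confident will transfer. Calibrate with the labelled standard and spike QCs at uncorrected nominal concentrations, say 1.5, 50 and 150 ng/mL. In the first batch, prepare them in blank urine from both fed and fasted rats, accepting the usual 85 to 115% of nominal.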